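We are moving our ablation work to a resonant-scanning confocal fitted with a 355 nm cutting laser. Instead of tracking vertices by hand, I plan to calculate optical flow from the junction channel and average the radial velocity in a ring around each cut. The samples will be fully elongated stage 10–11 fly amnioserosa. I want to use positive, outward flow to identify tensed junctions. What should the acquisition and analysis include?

The most important addition is a nuclear channel. In this tissue, junctions around a cut usually move inward within about five seconds, and occasional outward movement goes with cutting the nucleus below. The link comes from observed correlation, without a deliberate comparison. Optical flow will give those cuts a positive value just as it would a true recoil, and a faster scanner will not separate the two.

1. Use embryos with nuclei and junctions labelled in different colours. Many amnioserosal nuclei extend past their own cell's junctions and under the neighbours, so you cannot infer their positions from cell outlines.
2. Set up stacks at 0.3 µm steps, deep enough to include the nuclei. The laser can damage material above and below its focus, which a single imaging plane would miss.
3. Acquire both channels 0.8 s before and 4.8 s after each cut. Crop the field if you need more speed.
4. Inspect the nuclear stacks at the cut position and record whether a nucleus was struck. Do this before viewing the flow maps so that the direction cannot sway your call.
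5. Project the junction stacks and calculate flow between the two time points. Average its radial component in your ring, with outward as positive.
6. Run the same calculation on uncut tissue to measure drift, and on germband cuts to obtain a reference for true recoil.
7. Attach the nuclear score to every velocity, and display hits separately. Cutting the nucleus may itself drive the movement, or a junction over a bulging nucleus might really be stretched. In either case, the cut does not report cleanly on the junction.

Expect negative velocities for most amnioserosa cuts and interpret them as the usual inward response. Have the pipeline call a junction tensed only when outward flow exceeds drift and the cut has left the nuclei intact.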